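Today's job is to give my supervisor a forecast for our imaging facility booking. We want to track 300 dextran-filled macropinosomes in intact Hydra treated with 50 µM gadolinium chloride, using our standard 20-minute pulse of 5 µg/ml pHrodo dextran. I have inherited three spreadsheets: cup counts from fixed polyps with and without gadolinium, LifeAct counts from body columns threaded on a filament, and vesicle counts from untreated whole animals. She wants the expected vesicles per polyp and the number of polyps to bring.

A hasty forecast would multiply the untreated vesicle count by gadolinium's effect on cups, and it would book far too few polyps. In intact Hydra, this dose makes cups much more abundant but gives no detectable rise in filled macropinosomes after 20 minutes. Assuming a fivefold gain could leave me with about 60 of my 300 tracks.

I can see why. A snapshot counts initiation rate times cup lifetime. My tracks come from initiation rate times the fraction that close. Lingering or failed cups inflate the snapshot without giving me anything to follow.

My first move, then, is to choose the third spreadsheet, since only washed dextran counts report engulfment. My forecast for a treated polyp is the untreated mean, v, over the same imaged area. I will bring 300/v polyps, rounded up, just as I would for controls. At six vesicles each, that would be 50.

The threaded columns stay out of the calculation. They carry roughly ten times the cup density of fixed intact animals and show no clear response to gadolinium, so they cannot stand in for my preparation.

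Before shortening the booking, I would need a cargo pilot showing a gain. I would run at least three independent preparations, with about ten animals per condition in each, and pulse both groups side by side. After washing, I would relax them in 2% urethane and image at once, since it is cytotoxic. The analysis would nest animals within preparations.

On the first day, I will compare treated yield with v. If cups are plentiful but cargo is not, I will record actin and dextran together every several seconds, since cups last about two minutes, and score how many leave a filled vesicle. I will also try pH-insensitive dextran, in case vesicles form but stay dim.

I will tell her that the uptake evidence is limited and allows a modest change, but does not support a smaller booking.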